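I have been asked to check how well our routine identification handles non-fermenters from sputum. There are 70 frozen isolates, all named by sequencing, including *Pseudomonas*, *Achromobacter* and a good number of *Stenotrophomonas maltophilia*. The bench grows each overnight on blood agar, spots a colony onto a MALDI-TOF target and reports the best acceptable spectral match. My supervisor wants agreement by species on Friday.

Does *S. maltophilia* call for any extra preparation? It would if we used biochemical software that takes a separate oxidase result, as MicroScan does. Some oxidase products read this species as positive, and that entry alone can produce another non-fermenter's name. I would then verify the product on several confirmed isolates and check positives with another brand.

But our names come from mass spectra, so no oxidase reading reaches the answer. I will run the usual calibration and controls, compare each match with its sequencing name, and report agreement by species.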